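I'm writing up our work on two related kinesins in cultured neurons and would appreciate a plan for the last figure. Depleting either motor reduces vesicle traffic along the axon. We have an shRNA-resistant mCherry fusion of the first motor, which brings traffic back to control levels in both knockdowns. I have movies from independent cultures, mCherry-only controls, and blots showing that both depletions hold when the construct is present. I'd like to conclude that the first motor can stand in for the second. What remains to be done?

You can finish the figure with the data you have. Fusions become a concern when they fail to replace a relative, because an attached fluorescent protein can spare enough function for a motor's normal duties while leaving too little for another's. Such a failure has to be retested without the tag. Your fusion restored traffic in both knockdowns, so it evidently has the activity required, and the straightforward reading holds.

1. Show control neurons, each knockdown with mCherry alone, and each knockdown with the fusion.
2. Estimate how far each rescued group differs from its unrescued knockdown and from controls, treating independent cultures as the replicates.
3. Include the blots to show that the second motor stayed depleted, and report how strongly the fusion was expressed relative to the endogenous first motor.
4. Write that the tagged first motor can substitute for the second in axonal vesicle traffic at this expression level.

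Keep the claim to that direction and that measurement, since you have not asked whether the second motor can replace the first.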